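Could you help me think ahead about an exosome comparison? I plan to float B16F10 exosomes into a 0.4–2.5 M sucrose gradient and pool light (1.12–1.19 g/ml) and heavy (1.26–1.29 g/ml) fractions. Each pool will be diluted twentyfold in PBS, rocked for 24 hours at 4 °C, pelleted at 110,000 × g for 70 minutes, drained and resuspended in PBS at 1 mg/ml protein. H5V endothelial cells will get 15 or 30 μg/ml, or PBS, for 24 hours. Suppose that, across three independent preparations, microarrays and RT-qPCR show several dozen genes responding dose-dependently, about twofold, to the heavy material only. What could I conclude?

Your arrays will register anything in the preparation that the cells respond to, so it is worth asking what an inactive pellet would still deliver. Sucrose is the obvious candidate, because the heavy pool starts with more and any carryover would scale with dose. That pool is roughly 2.1 M, falling to about 0.1 M after dilution. If a drained pellet leaves a tenth of the resuspension volume as residual liquid, your stock contains roughly 10 mM. The top dose is 3% of the medium, giving about 0.3 mM. Even resuspending entirely in supernatant would give only about 3 mM, whereas osmotic responses generally need tens of millimolar. The light pool also carries over about half as much sucrose without a response. If the particles were inert, you should see essentially the PBS profile.

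Soluble medium components face the same several-thousandfold dilution, on top of separation in the gradient, so they are also an unlikely explanation. A blank gradient processed identically would check the sucrose contribution cheaply, but I would expect it to be negative.

Material that pellets is less easily excluded. Protein complexes or melanin-containing particles from B16F10 cells could share the dense fractions. Flotation disfavours them, although your heavy pool lies fairly near the loading density. This limits which particle you can credit, while leaving the difference between pools intact. Electron microscopy, vesicle markers and loss of activity after immunodepletion would strengthen that assignment.

You could conclude that the heavy exosome fraction reproducibly and dose-dependently alters H5V gene expression in a way that the light fraction does not at equal protein doses over 24 hours. That supports functionally distinct populations, and sucrose carryover is far too small to explain it plausibly. It would not yet identify the active cargo, establish greater potency per vesicle or show that the light vesicles are inactive under other conditions.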